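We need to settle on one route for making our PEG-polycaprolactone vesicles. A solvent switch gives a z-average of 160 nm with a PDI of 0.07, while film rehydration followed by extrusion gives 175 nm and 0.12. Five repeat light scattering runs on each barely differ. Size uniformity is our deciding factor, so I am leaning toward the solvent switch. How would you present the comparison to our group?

Most people would declare 0.07 the winner and take its square root to claim a 26% width. Neither move is safe. PDI reflects a faint curvature in a signal dominated by the strongest scatterers. A few aggregates could be penalizing your extruded sample, while the other could hide many small micelles. Repeating the run repeats those biases.

I would postpone the decision until you have two things for each route. The first is a set of transmission electron micrographs, to reveal mixed morphologies. The second is a small-angle X-ray pattern, taken at about 1% w/w and extending below the first minimum at q ≈ π/R, with R measured to the membrane's center. Several fringes point to uniform vesicles. Fit a vesicle model that allows for instrumental smearing and gives radius and wall thickness their own Gaussian spreads. Present the radius standard deviation divided by the mean beside the images, and decide on those.

If the meeting comes first, show the z-averages and PDIs, and say that neither route has yet been shown to be narrow or better.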